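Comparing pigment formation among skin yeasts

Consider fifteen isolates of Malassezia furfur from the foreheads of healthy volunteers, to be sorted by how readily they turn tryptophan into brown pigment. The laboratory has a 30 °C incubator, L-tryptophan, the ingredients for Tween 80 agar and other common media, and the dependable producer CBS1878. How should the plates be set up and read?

Use peptone-free modified Dixon agar or minimal agar, with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan. Incubate at 30 °C, and on days 4 and 8 score browning against each isolate's tryptophan-free plate.

Plain Tween 80 agar can create false low producers. Strain CBS14141 looks weak there at these doses, although it browns dose-dependently on both recommended media. Because CBS1878 browns on all three, its success cannot vouch for other isolates. Leave any pale isolate tested only on Tween 80 agar unclassified until it has been replated on a recommended medium.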